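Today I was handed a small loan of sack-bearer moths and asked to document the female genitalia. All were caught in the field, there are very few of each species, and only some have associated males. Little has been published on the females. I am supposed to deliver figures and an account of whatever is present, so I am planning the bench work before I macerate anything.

If I rush to a clean, extended preparation, I could report empty pouches that I emptied myself. These females may carry loose setae beside the papillae anales, apparently left by males, and simply drawing out the segments can spill most of them.

My essential pictures are therefore the ones taken after maceration, with everything still retracted and nothing brushed or rinsed out. I will stack both dorsal and ventral views under dilute ethanol and log the fullness on each side.

Beforehand, I need reference images of the males' deciduous setae, using different tools so that I cannot introduce any myself.

Once both records exist, I can coax the segments out, catch the left and right contents in separate tubes, and shoot matching views. I will compare the size and form of those setae with each sex's and look for sockets in the pouches. Cleaning and staining can wait until then.

There is too little evidence to say how common spillage is, but my own images will reveal it. Even if a pouch starts out empty, I cannot call that female unmated.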